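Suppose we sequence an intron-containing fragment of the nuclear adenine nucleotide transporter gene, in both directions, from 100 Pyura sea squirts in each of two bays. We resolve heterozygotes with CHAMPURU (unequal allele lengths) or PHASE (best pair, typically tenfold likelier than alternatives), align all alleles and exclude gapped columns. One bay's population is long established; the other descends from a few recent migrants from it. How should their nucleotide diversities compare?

My first worry is that phasing could put variants on the wrong allele, since tenfold support still allows mistakes. That could invent haplotypes and alter trees. But nucleotide diversity depends only on base frequencies at each site, and swapping bases between an animal's two alleles leaves those unchanged. Provided I keep ambiguously phased animals, the effect is zero.

Next I wonder what else the handling selects. Extraction could carry over gut contents or tunic inhabitants, but foreign sequences should stand out, while primer mismatches could hide alleles. Dropout would have to remove common, divergent alleles mainly from the older bay to reverse the comparison, which seems unlikely with shared ancestry and primers.

Removing gapped columns also discards any substitutions within them. With one joint alignment, though, both bays lose the same sites, so I mainly sacrifice some information.

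I therefore expect lower nucleotide diversity in the newly founded bay, though perhaps only modestly. N unrelated diploid founders retain on average 1 − 1/(2N) of the source diversity, or 75% for two and 90% for five, with further loss if numbers stayed small. Haplotype richness should fall more sharply, and chance at this single locus could leave nucleotide diversity similar or even slightly higher.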